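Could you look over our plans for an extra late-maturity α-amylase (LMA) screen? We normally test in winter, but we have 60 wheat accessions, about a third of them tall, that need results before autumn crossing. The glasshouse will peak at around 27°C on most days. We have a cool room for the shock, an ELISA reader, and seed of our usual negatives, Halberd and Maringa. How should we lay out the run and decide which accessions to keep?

Get seed of Hartog and Janz, and base your cutoff on them once you have verified them in this run. Both normally stay low after a shock. Halberd and Maringa owe their resistance to altered LMA-1 on chromosome 7B, and they can express LMA when shocked in summer. A limit drawn from them could admit susceptible parents to your crossing block. If you need alternatives, find at least two through past shock results or a pilot, because markers and expression data will not reveal them.

For the layout, plant those negatives, your two tall standards, a susceptible tall and a susceptible semi-dwarf. Give each replicated pots for both shocked and unshocked treatments. Peaks of 25–30°C are acceptable. Start the shock about 28 days after anthesis, compared with 30 in winter, treating shocked controls and accessions identically. Write down how far the temperature falls.

At harvest, read the controls first. Shocked Hartog and Janz should resemble their unshocked counterparts, and the shocked susceptibles should be distinctly higher. If either check fails, the run needs repeating.

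Next, look at Halberd and Maringa. Without shock they mark the assay's baseline, and with shock they indicate how strong induction was. Results from other groups are mixed, so this comparison tells you whether the rise happens at your site. Leave both sets out of the cutoff, even for tall accessions.

Then log-transform the optical densities of the verified, shocked negatives and add three standard deviations to their mean. Treat this as a working limit that needs local validation, and recalculate it every run. It may be tough on tall accessions, so retest any that fail narrowly.

Lastly, expect some departure from winter rankings. Warmth by itself damps LMA in gibberellin-insensitive semi-dwarfs, yet it can magnify the response to later chilling. Before rejecting anything solely on a summer result, grow it without shock under 22–23°C days and 15°C nights, which appears to reflect field performance better.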